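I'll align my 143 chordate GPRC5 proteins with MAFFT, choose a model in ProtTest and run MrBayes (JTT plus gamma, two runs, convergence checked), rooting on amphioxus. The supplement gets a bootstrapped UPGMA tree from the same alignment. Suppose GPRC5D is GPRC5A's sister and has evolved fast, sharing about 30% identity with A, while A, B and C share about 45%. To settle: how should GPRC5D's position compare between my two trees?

The two trees should disagree. MrBayes should place GPRC5D as sister to GPRC5A on a long branch, while UPGMA should put it outside a cluster containing A, B and C, making it look like an early offshoot.

Would changing the method really matter with the same alignment? Only if the data strongly violate one method's assumptions, and here they do. UPGMA assumes equal rates in all lineages and joins the most similar groups first. A, B and C differ at about 55% of positions, whereas D differs from A at about 70%, and should be at least as far from B and C. A will therefore join B and C before D joins any of them. Correcting for multiple substitutions only widens that gap. UPGMA also sets its own root, so D could even fall outside amphioxus if those sequences are closer to the rest.

MrBayes, without a clock constraint, estimates each branch length separately, so it can assign the extra change to D's own branch. Long-branch attraction towards the outgroup could weaken support, but A plus D is the expected result.

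UPGMA's wrong placement may have high bootstrap support, because resampling columns reproduces the same rate bias. I'll base the relationships on the Bayesian tree and use a maximum-likelihood tree as the supplementary check. If the UPGMA tree stays, its legend will explain that D's position reflects fast evolution.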